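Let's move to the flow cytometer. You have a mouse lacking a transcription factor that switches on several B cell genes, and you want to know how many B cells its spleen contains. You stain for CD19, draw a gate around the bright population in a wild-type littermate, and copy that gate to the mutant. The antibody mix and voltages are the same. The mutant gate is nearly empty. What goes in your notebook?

Write that few cells were detected in that gate. If the missing factor drives CD19, the B cells could be sitting among your negatives, each carrying less antigen. Your littermate proves only that you can see normally bright cells. So establish sensitivity in the mutant itself. Find its B cells with independent markers, perhaps B220 and IgM, or a lineage reporter. Optimize CD19 detection on those cells, trying a brighter fluorophore against a fluorescence-minus-one control. Then rerun both genotypes identically, and report cell number and brightness separately.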